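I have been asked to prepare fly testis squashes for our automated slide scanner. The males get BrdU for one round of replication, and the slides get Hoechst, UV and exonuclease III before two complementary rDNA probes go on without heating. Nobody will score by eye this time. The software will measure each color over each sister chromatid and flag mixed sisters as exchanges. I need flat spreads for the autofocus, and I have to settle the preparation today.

Most people would start with 45% acetic acid/2.2% formaldehyde, since it spreads so well. I won't, because even 4–5 minutes can give BrdU-independent signal, probably through breaks that let the exonuclease digest either strand. The scanner could count that as exchange. I'll fix for the same time in **13% acetic acid/4% formaldehyde**. That is a working recipe with no proven optimum, so I'll also process males given no BrdU and scan them at identical settings. If they aren't essentially blank, I'll reduce the acid further while keeping the spreads readable.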